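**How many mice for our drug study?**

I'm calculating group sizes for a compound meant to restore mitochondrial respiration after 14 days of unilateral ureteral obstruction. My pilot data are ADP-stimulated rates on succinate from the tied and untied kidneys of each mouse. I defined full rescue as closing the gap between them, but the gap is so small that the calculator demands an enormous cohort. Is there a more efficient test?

**Best answer:** Revisit your definition of rescue first. The untied kidney can also lose much of its succinate respiration by day 14, perhaps half, so your small gap may separate two impaired kidneys. Evidence for that size is thin, and your pilot cannot check it.

Repeat the pilot with concurrent sham-operated mice, assaying everything together at equal protein concentration. Estimate tied minus sham, untied minus sham and the paired difference, with confidence intervals. Then power the drug study to recover a worthwhile fraction of the deficit against sham, using between-animal variability.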